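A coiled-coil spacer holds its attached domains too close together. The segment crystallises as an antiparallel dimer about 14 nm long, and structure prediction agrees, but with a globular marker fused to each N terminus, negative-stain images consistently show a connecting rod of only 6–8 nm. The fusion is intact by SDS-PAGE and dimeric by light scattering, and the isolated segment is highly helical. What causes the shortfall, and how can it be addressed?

My best bet is that the segment adopts a different fold in solution. A consistent half-length rod suggests that each chain doubles back into a hairpin, with two hairpins pairing as a short four-helix bundle. That would still be intact, dimeric and helical. Alternative helix packings have similar energies, so crystallisation and prediction can both select an extended form that is rare in solution.

First, remeasure the markers centre to centre in 2D class averages. About 14 nm or more means that the spacer is fine and the markers or stain hide its ends. If they really are too close, consider these causes:

- The helix folds back. Look near its midpoint for glycine, proline, a polar stretch or a heptad break. Replace turn-favouring surface residues with alanine, or repair the core using the crystal structure as a guide. Recheck mass and length afterwards, since opened hairpins can assemble into tetramers.
- The markers pack against the rod or each other. Use a strictly monomeric marker such as MBP, since GST and some fluorescent proteins dimerise, and replace floppy linkers with a short helical one.
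- The chains pair in parallel or slip out of register. Restore any trimmed terminal residues and place complementary charges at the e and g positions to favour the intended pairing.
- Staining or drying collapses the rod. Try a neutral stain or cryo-EM.

The most useful next experiment is SEC-SAXS on the fusion and the isolated segment. For the segment, take the length from the distance distribution, P(r), and the radius from a cross-sectional Guinier fit. As rough guides, two helices give a radius of 0.8–0.9 nm and four give 1.0–1.4 nm, so a 7 nm dimer with the larger radius points to hairpins. If both samples are extended, blame the grid. If only the fusion is compact, change the marker or junction, and if both are compact, redesign the segment. To confirm the fold, introduce a cysteine pair at a contact between chains in the crystal, well away from the midpoint. On a non-reducing gel, the extended form should give a disulphide-linked dimer, whereas a hairpin that keeps this contact within one chain should give an internally linked monomer.

If one round of redesign fails, substitute a well-characterised antiparallel coiled coil, such as that of TRIM25, checking where its termini lie. Avoid simply adding heptads, because a longer segment may still fold back.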